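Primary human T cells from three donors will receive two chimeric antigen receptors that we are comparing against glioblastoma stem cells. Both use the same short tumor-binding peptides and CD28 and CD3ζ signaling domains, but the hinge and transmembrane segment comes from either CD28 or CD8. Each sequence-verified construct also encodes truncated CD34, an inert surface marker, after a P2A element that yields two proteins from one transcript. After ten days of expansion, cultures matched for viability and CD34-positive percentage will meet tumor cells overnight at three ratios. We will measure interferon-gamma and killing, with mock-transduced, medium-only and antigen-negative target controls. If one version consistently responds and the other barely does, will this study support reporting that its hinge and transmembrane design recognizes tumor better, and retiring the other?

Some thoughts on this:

Each transcript yields a receptor and truncated CD34, but after separation at P2A the two proteins fold, travel and turn over independently. CD34 staining therefore shows that a cell was transduced and translated the construct. The receptor made alongside it could still be held in the endoplasmic reticulum, degraded, clipped or rapidly internalized while the marker looks normal.

That matters because the hinge and transmembrane segment influences disulfide pairing, dimerization, export and stability in the membrane. Joining short peptides to one hinge may give a well-displayed protein, while the other junction gives one that barely reaches the surface. Cultures with identical CD34-positive percentages could then carry very different numbers of usable receptors. Both interferon-gamma and killing would fall, just as they would if a displayed receptor could not engage tumor. Mock cells and antigen-negative targets cannot separate these explanations, and a trafficking defect would repeat in all three donors.

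During expansion, antigen-independent signaling could also exhaust or eliminate cells carrying one construct. Matching viability and marker percentage handles unequal cell loss, and medium-only wells should reveal strong spontaneous activation, so this is a lesser concern. In the overnight culture, donor T cells bring their native receptors and could react to mismatched tumor cells, but mock-transduced cells measure that background, and antigen-negative targets cover off-target activity.

As it stands, the study would show which construct works better, but would not support claiming better tumor recognition or retiring the other design. That ambiguity is certain, although an actual expression failure is only a plausible risk. Before coculture, measure surface receptor directly on CD34-positive cells, using a reagent against the shared peptides or an identical extracellular tag, with a permeabilized sample to reveal trapped protein. If surface levels are comparable, the functional difference can reasonably be credited to the design. If the weak version is scarce on the surface, repair its expression before judging it.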